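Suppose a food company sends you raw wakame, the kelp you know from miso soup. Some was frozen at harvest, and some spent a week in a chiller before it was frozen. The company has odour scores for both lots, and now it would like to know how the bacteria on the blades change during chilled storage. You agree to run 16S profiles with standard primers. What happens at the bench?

Every chloroplast in that wakame contains 16S genes, and standard primers can amplify them. Whenever you break a host cell, you risk paying to sequence seaweed. A blender obviously breaks cells. So does a swab, however gentle it feels.

Give the tissue a bath instead. Yes, this can help after freezing. Put a few grams in sterile phosphate-buffered saline with 1% BFR Peroxyvir, which supplies detergents and enzymes to unstick the biofilm. Let it shake for two hours, at 180 rpm and 25 °C. Now spin twice. The slow spin, 300 × g for fifteen minutes, removes bits of alga. Keep the liquid. The fast spin, 10,000 × g for ten minutes at 4 °C, brings down your bacteria.

Resist the bead-beating soil kit, which can hand you more chloroplast DNA. Kelp is full of alginate, a PCR inhibitor, so a trace of clean DNA beats plenty of dirty DNA. Try QIAamp Fast DNA Stool. I can't promise this suits every seaweed, so compare chloroplast fractions on triplicates first, and sequence your blanks.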